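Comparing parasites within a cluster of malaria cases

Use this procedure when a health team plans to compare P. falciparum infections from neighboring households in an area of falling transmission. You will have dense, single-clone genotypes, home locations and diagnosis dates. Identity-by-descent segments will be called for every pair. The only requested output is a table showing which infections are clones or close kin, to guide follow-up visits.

The standard practice is to keep close relatives' segments, which has a drawback when fitting population-size curves. In simulated shrinking populations, segments younger than 1.5 generations cause part of a false IBDNe dip around 20 generations ago. Labs' findings differ, so people fitting such curves should check with their own simulations. This job fits no curve, and recent sharing is exactly what it seeks.

1. Apply routine genotype quality checks, because errors can break up shared segments.
2. Call segments with hmmIBD, which suits haploid parasite genomes. A 2 cM minimum works at about 25 SNPs per cM.
3. Retain long segments and highly related isolates, since discarding them would erase the links you want.
4. Divide each pair's total shared length by the genome length analyzed, so that pairs can be ranked. Clones share nearly everything.
5. Read the rankings alongside dates and locations, because kinship alone does not show who infected whom.
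6. Deliver the table with all close relatives included.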